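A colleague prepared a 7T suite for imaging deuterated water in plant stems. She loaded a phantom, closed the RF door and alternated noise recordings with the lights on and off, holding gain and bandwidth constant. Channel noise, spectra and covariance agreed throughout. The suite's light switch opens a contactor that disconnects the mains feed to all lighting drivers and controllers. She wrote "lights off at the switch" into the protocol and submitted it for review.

A hasty review would reject this test for lacking a breaker-off reference, and would send her to repeat a condition she has effectively measured already.

That objection matters where the everyday control only tells the lamps to go dark. Drivers and power supplies can then stay energised and emit near 46 MHz in both states, so agreement between the recordings says nothing about their contribution. Isolating the circuit at its breaker is how one finds out.

Here the contactor removes power upstream of all the lighting electronics. Her lights-off recordings therefore already represent unpowered lighting, and they are a valid reference. She also held the receiver settings fixed and alternated the states, which guards against mistaking drift for an effect. The agreement supports the conclusion that the lighting adds no detectable noise, although it does not test other equipment in the room.

Approve the protocol as written. She should acquire calibration data, noise prescans and stem images in the same room state, and repeat the check if the lighting or its wiring changes.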